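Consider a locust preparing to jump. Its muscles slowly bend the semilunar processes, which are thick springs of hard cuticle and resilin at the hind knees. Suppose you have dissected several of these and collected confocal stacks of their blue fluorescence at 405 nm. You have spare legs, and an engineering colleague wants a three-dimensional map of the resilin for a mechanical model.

Stain the resilin before you draw any boundaries. Leave a cleaned spring overnight in PBS with 0.01 mg/ml Acridine Orange and 1% Triton X-100. Then excite the dye at 488 nm and collect from 520 to 580 nm, using an unstained spring to choose an offset that removes the cuticle's faint contribution. Take a second channel at 405 nm, collecting from 410 to 465 nm. Outline the dye first and call it resilin. Whatever blue material remains is your cuticle.

Why not use the stacks you already have? Resilin is famous for glowing blue, but chitinous cuticle glows blue under that laser too. Resilin also responds best near 320 nm, so you are probably exciting it poorly. Your colleague could end up modelling stiff cuticle as rubber.

Now, this dye binds other things, and the evidence for it is visual agreement with established markers in froghoppers and planthoppers. You must validate it again in a locust. Photograph each spring under wide-field ultraviolet through DAPI filters before staining, and trust your map only if the dye marks the resilin seen there.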